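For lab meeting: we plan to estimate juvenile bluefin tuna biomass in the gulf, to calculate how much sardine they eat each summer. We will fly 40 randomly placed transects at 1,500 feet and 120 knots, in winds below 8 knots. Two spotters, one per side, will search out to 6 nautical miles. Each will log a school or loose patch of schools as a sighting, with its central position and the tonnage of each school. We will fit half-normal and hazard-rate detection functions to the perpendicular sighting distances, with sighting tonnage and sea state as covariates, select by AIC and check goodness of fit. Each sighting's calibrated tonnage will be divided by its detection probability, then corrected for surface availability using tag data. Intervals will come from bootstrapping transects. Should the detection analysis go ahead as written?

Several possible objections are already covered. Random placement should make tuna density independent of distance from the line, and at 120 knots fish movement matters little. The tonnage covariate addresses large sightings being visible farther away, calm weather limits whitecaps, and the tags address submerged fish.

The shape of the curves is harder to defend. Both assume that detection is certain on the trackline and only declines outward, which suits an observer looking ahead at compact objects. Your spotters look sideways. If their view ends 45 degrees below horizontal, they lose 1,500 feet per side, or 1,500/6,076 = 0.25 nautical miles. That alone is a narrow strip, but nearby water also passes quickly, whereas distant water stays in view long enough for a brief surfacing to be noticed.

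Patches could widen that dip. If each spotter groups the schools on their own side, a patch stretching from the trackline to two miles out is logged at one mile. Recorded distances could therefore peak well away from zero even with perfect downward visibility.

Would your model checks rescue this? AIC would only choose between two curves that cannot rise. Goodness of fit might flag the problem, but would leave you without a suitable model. More basically, need an uneven spread of sightings mean that any fish were missed? Follow that patch across the trackline. Each spotter logs their own part, giving two small sightings. The same patch four miles out belongs to one spotter and may become one large sighting. Even with every school seen, sightings could therefore grow fewer and heavier toward the edge of your search.

Your model would read that as failure to see small, distant patches, and could fit well. The tonnage covariate would not help, since tonnage per sighting is itself changed by the grouping. Dividing by the fitted probabilities would then add fish that were never missed, overstating sardine consumption.

I would not run the analysis as written. Record each school's position, then plot total schools and total tonnage in equal distance bands, since regrouping changes neither. Over the range where they stay level, divide tonnage by strip area and apply your tag correction. If they decline, fit detection to individual schools with school tonnage as the covariate. I am confident that the protocol allows this artifact, but cannot tell beforehand how strongly your spotters will produce it.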